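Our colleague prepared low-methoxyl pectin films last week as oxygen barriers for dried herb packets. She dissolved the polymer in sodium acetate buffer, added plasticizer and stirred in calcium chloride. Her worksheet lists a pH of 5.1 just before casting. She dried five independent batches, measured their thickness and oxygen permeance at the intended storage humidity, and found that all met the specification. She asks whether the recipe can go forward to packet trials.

The recipe can go forward as written. Calcium chloride becomes a concern in unbuffered pectin, which it can acidify to around the polymer's pKa of 3.5. About half the carboxyl groups are then protonated and unavailable for calcium bridging. Under those conditions, an equimolar amount of calcium acetate or propionate raises the pH and may improve the oxygen barrier, although reports are inconsistent.

Her mixture, however, was buffered and read 5.1 with the calcium already in it. Its estimated ionization is 1/(1 + 10^(3.5 − 5.1)), or about 98%. The acidification never happened, and another salt would have almost no additional binding sites to free. There is no reason to delay the work for reformulation.

She should keep the chloride and report the mean and spread of permeance across batches, together with thickness, temperature and humidity. Permeance multiplied by thickness will allow comparison with other materials. As routine checks, she should continue recording the casting pH and confirm that the finished, sealed packets also meet the oxygen specification.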